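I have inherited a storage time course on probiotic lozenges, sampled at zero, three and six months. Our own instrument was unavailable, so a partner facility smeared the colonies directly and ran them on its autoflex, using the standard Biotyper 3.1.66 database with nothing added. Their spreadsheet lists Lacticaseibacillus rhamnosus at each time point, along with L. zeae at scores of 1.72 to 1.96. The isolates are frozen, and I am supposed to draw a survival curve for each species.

A quick plot would probably split one species into two curves and understate L. rhamnosus survival. These are still direct smears of probiotic colonies searched against stock 3.1.66, so I expect L. zeae at 1.7–2.0 to be L. rhamnosus. Its many database entries are no assurance that it will be recognized, so I have no reason to jump to L. casei.

I'll start with L. rhamnosus PCR that discriminates against both other species, and confirm positives independently before merging counts. The pattern comes from one laboratory, so I need that check here.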